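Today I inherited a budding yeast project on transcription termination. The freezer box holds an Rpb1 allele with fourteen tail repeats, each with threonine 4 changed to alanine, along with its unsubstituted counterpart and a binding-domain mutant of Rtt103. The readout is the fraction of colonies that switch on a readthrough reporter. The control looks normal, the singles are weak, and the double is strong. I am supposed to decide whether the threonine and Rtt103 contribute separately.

I need this double mutant on a native-length tail before I decide anything. Budding yeast has about twenty-six repeats, so the strain in the box carries three changes, counting the lost repeats. Shortening could be harmless in the control and make no difference to the threonine mutant alone, yet create synergy once Rtt103 is also impaired.

I will confirm our parent strain's repeat count, order that array with every threonine 4 substituted, and integrate it at the endogenous locus. Two lengths, two site states and two Rtt103 alleles give me eight strains to score in biological replicates. The short, unsubstituted tail with mutant Rtt103 will tell me whether truncation is enough.

If background is negligible, single-mutant frequencies a and b predict a + b − ab for independence and roughly max(a, b) for epistasis. I will calculate these at each length, with uncertainty, and let native length decide. Epistasis there would support one pathway, while continued synergy would make separate contributions more plausible. Evidence for such reversals is thin, so I cannot assume either outcome.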